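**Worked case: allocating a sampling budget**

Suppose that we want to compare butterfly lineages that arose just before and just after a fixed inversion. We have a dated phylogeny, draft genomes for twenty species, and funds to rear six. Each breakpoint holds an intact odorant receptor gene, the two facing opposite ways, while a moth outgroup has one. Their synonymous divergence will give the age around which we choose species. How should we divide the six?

The allocation rests on a date borrowed from a neighbouring feature. When two features are found together, it is easy to assume that they were born together, although one may have been there long before. A date taken from the older one then pulls every later decision too far into the past.

The receptor copies record their own duplication. If that preceded the inversion, some species chosen as "after" could lack the inversion altogether, wasting their share of the rearing.

An inversion that separates existing tandem genes and flips one looks much like an inversion that made the copies through staggered breaks. The moth cannot distinguish these histories, since duplication may have followed its split. In Drosophila, breaks between duplicates are too frequent to disregard. In butterflies this is a suspicion to check.

First score both junctions in all twenty genomes, looking also for adjacent receptor copies in uninverted species. Bracket the inversion between the carriers' common ancestor and their separation from the nearest noncarriers. Keep receptor divergence as a rough ceiling unless the junction structure supports a joint origin. Then rear three carriers spanning that clade and the three closest noncarriers.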